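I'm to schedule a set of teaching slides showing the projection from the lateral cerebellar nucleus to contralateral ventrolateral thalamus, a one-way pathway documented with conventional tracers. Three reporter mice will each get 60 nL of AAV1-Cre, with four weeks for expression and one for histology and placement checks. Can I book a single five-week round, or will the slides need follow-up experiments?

People usually worry about AAV1 travelling backwards along axons, but this pathway runs only one way.

I do notice that I'm assigning an origin to a lasting label delivered in fluid that can spread. That creates false connections when the label is the only evidence for them. Cerebellar AAV1-Cre can reach parabrachial neurons, probably along the superior cerebellar peduncle, and light up reuniens or amygdala despite a well-confined spot. A claim about either would need further tracing.

My slides, though, show a projection already established by independent methods. Stray infection couldn't make it false, and labelling in contralateral ventrolateral thalamus is just what that anatomy predicts. There's no new connection for a second cohort to confirm. I'll book one five-week round, check placement as usual and mount the thalamic sections.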